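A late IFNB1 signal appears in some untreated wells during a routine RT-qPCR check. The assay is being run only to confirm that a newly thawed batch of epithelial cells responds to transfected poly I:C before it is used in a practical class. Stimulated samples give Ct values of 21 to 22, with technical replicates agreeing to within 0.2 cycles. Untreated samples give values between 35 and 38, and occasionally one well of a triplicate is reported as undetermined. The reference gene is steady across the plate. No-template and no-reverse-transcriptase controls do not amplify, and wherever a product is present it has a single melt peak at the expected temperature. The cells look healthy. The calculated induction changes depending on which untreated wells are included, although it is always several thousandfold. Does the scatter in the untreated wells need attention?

No, the scatter is expected, and the cells are fine to use for the class. Resting epithelial cells contain very little IFNB1 mRNA, so at Ct 35 to 38 each well receives only a few template copies. Chance alone then produces differences of a few cycles and the occasional empty well. The clean controls and correct melt peak support a trace of real basal transcript.

The fold induction moves because it is divided by this imprecise baseline. For the record, report the stimulated Ct of 21 to 22 and describe the untreated samples as near the detection limit, with induction above a thousandfold. If the students will calculate a value, give them one rule beforehand, such as setting all later or undetermined wells to Ct 35 and reporting the result as a minimum.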